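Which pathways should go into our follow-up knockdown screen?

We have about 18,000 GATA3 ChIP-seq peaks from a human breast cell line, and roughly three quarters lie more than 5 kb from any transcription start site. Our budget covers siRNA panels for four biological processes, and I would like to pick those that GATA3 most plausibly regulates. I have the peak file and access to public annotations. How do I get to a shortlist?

Best answer: Your shortlist depends on which genes get credit for those distant peaks. Proximity alone misses enhancers that skip their neighbors, which can hide processes such as RNA metabolism. Use known links first, and give every unlinked peak to its nearest gene. Catalogs are so patchy that discarding unlinked peaks forfeits the benefit of using links.

1. Give peaks within 5 kb of a start site to the nearest gene.
2. Pool DNase sites and CAGE enhancers across cell types, and subtract the promoter windows. Leave their edges otherwise unchanged, since padding to 1 kb hurts much more often than it helps.
3. Connect these enhancers to every target supported by direct ChIA-PET contacts, CAGE correlations or DNase correlations, and assign overlapping peaks accordingly.
4. Send all leftover peaks to the closest start site. Confirm that none of your 18,000 went missing.
5. Run Poly-Enrich, which adjusts for the sequence length assigned to each gene, and choose four distinct processes at FDR < 0.05.

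Expect a modest gain with promoters included. This map also admits false links, so seek breast-cell evidence before calling any individual gene a direct target.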